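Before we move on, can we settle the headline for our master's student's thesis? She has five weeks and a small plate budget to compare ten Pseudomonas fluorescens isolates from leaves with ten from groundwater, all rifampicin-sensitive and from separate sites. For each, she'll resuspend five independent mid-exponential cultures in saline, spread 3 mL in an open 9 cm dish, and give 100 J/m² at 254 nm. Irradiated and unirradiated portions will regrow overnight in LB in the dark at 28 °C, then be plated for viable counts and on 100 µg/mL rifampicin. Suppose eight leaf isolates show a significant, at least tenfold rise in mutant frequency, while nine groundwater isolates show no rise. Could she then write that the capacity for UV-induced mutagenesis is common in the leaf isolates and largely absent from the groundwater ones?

Let's ask what else could give us a flat result in nine groundwater isolates. Pre-existing resistance is excluded because all are rifampicin-sensitive, and separate sites make repeated sampling of one clone unlikely. Five independent cultures guard against jackpots. Dark incubation prevents photoreactivation, and overnight growth allows mutations to be fixed and expressed. The leaf responses would also show that the lamp and selection work.

What we haven't established is that the same dose leaves enough survivors in both groups. For Pseudomonas, 100 J/m² at 254 nm can be heavily lethal, and isolates from sunlit leaves could well tolerate it better than those from groundwater. Our viable counts come only after regrowth, when a culture that nearly died may have caught up with its control.

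Would that hide mutagenesis? Suppose, purely for illustration, that we irradiate 300 million cells and one survivor in a million becomes resistant. At 10% survival we carry about 30 induced mutants into the broth. At 0.01% survival we expect 0.03, so most cultures receive none and regrow with roughly the spontaneous frequency. Identical mutability would then look like a strong response in one isolate and none in the other. Dividing by the final viable count cannot restore mutants that were never there, and replicates would mostly repeat the same bottleneck.

We don't know that the groundwater isolates will die this heavily, and they may really lack error-prone repair. But the possible bias follows the very habitat difference we want to interpret, so I'm confident this result alone would not support “largely absent”. It would show only that mutant frequency rose after this dose in most leaf isolates and few groundwater ones.

So let's hold the headline and spend the first week measuring survival at a few doses, spotting dilutions immediately after irradiation to save plates. We then run the mutagenesis assay at doses giving each isolate similar survival, say 10%, carrying comparable, ample numbers of survivors into LB. If the groundwater isolates still show no rise, she can make her claim for this collection.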